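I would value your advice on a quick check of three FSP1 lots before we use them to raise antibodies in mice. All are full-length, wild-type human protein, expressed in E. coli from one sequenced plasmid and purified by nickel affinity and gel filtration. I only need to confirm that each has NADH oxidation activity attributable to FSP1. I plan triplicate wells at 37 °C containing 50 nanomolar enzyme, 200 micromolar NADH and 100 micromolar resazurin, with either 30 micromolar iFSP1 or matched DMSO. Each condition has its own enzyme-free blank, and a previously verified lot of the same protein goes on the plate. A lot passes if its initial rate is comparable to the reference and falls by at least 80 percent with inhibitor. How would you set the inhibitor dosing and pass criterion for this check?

The main way a bad lot could look active is by carrying an E. coli flavoprotein that also passes electrons from NADH to resazurin. Two purification steps make that less likely, and the inhibitor tests it directly, since an unrelated bacterial enzyme is unlikely to share FSP1's sensitivity. A lot that owed much of its rate to a contaminant would miss your 80 percent requirement.

Could a good lot miss it too? iFSP1 is selective for the human protein and works poorly on mouse FSP1, but the mice here are only the animals being immunized. Your enzyme is human, full length and wild type, and one sequenced plasmid gives no reason for sensitivity to differ between lots. At 30 micromolar, the inhibitor is in 600-fold excess over enzyme, so binding will not deplete it. Potency with purified protein can be weaker than in cells, but the verified lot will show what this dose achieves in your buffer. Going much higher would invite precipitation, and a full titration would give you an IC50 you have no use for.

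The optical readout is also reasonably protected. Any signal from iFSP1 itself, or from direct reaction of NADH with resazurin, appears in the matching enzyme-free blank. Resorufin can be reduced further to a nonfluorescent product, and substrate eventually runs low, so a late reading could understate activity. Initial rates avoid both problems. A lot short of flavin would contain protein that contributes no activity, but that would show as a low rate against the reference at the same concentration.

I would keep the single 30 micromolar dose and the 80 percent criterion, calculated from blank-subtracted initial rates. Decide beforehand what comparable means; within twofold of the reference is sensible for an immunogen. If the reference itself falls by less than 80 percent, treat the plate as uninformative and do not reject lots on it. I expect sound lots to pass, and I am confident this check is sufficient for your purpose.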